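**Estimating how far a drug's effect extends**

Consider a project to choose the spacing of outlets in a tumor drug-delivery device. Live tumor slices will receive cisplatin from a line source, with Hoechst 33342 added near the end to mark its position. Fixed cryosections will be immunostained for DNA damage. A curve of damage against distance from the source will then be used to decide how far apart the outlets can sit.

Every distance on the curve requires an origin, and that origin must be recorded in the dry section. Hydration spreads live-applied Hoechst to all nuclei, so an ordinary stained slide no longer locates the source.

Apply 16 µM Hoechst for the final 2 hours, fix, cryoprotect and cut 14 µm sections across the line. Photograph the band and outline without liquid. After immunostaining, register the images by tissue shape and set zero at the dry band's center. Placing zero at peak damage would make the analysis circular. The procedure is practicable, but its positional accuracy is not established.

Why the dye spreads is less certain than the fact that it does. Residual free dye probably reaches cells that are all dead and permeable after processing. Alternatively, bound dye may leave labeled nuclei and settle in others, in which case additional washing might achieve nothing. An image taken before wetting is protected under either explanation. Base the outlet spacing on distances measured from that image.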